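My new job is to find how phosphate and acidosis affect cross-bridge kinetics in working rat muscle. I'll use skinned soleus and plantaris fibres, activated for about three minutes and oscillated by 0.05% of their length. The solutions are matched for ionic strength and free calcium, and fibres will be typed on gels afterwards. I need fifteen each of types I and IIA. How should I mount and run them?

Added phosphate could confound things by raising ionic strength, but the recipes already match that. The choice I'm likelier to make without thinking is bath temperature, because everyone says fast fibres fall apart when warm. That would be borrowing a limit from other people's procedures. Such limits include whatever stresses those procedures imposed, and may be far too gloomy for a gentler measurement.

My fibres will barely move. If I cool them anyway, I could be guarding against losses I'd never have had, and measuring a response that the rat never has. In human IIA fibres, high phosphate with acidosis slows kinetics at 25°C but quickens them at 37°C.

Those same human fibres, like their slow neighbours, can take about three minutes of maximal activation at 37°C with only 3–5% excluded. Their supposed fragility probably owes much to how they're attached and how far they're moved. I suspect the same of rat fibres, but can't assume the percentage.

I'll therefore pilot the whole human procedure, since no one precaution is known to suffice. That means fixing both ends with glutaraldehyde, 1–2 mm apart, and putting fresh T-clips on the fixed regions. I'll activate maximally once at 15°C, relax, reset sarcomere length, and warm to 37°C in relaxing solution over 1–2 minutes. Oscillations stay at 0.05%. I'll reject poor fits and tension losses over 10%, and type the rejects too. If IIA exclusions clearly exceed 12%, I'll inspect fixation and handling before cooling. Otherwise I'll stay warm and test about eighteen per type.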